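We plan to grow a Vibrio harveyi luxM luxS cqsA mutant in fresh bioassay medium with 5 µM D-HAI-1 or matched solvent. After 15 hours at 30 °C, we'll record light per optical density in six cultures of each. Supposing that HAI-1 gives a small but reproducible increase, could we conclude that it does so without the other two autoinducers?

Extra growth is the obvious worry, but your density correction covers it. A long stay in the same liquid also raises the possibility that something the cells release is sharing the work. For another autoinducer to do that, the cells must be able to make it. A luxM luxS double mutant still makes CAI-1, which probably helps explain why HAI-1 can look strong overnight, although in mid-exponential phase it can give just 0.1% of AI-2's light while doubling a low-dose AI-2 response.

Your strain also lacks cqsA, so no CAI-1 can collect, however long you wait. Reported HAI-1 effects differ between laboratories, so take the size from your own solvent comparison. Keep the 15-hour reading, and attribute the increase to HAI-1 acting without AI-2 or CAI-1.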